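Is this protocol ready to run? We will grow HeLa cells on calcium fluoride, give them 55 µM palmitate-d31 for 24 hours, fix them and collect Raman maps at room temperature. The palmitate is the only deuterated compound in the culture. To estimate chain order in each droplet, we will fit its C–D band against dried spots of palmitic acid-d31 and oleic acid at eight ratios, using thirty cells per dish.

Best answer: Many people would ask about interference from protein, but your palmitate is the sole source of deuterium, and unlabelled cell material has almost no bands near 2100 cm⁻¹.

I would look harder at the standards, which were picked for their ingredients although you are measuring a physical state. The same chain can pack quite differently in different surroundings. If no standard packs as the sample does, a fitting routine still picks the nearest one and hands you a respectable number.

After your treatment, droplets are ordered, with a band narrower and lower in wavenumber than that of fluid lipid. Your oleic-rich spots will be liquid, so a fit to them will make the droplets seem too disordered. Raising the palmitic share doesn't rescue the series, probably because the acids mix incompletely: even at two parts oleic to one part palmitic, the spectrum varies across a spot. You would see the standards change with ratio and believe that you had a working scale.

So change the references first. Fatty acid mixtures fail to reproduce these droplets, whereas deuterated dipalmitoylphosphatidylcholine (DPPC-d62) mixed with dioleoylphosphatidylcholine (DOPC) covers nearly the whole cellular range. Combine them in chloroform at DOPC/DPPC-d62 ratios from 0 to 8 in steps of 0.5, dry them on calcium fluoride, and check that about ten positions per spot agree. Fit over 2000–2300 cm⁻¹, expecting droplets near 0 and other cytoplasm around 2–4. Inspect the residuals, and report any droplet that peaks below pure DPPC-d62 as out of range.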